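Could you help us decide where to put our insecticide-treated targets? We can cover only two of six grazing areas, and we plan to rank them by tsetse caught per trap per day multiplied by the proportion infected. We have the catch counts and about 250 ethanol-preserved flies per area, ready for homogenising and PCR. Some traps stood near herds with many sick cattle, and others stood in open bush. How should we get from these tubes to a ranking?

Base the infected proportion on heads with the proboscis attached, leaving the abdomens out. Otherwise, your ranking will partly reflect what the flies recently drank. Ingested trypanosome DNA reportedly persists for up to eight days in abdomens but only 24 hours in heads.

Residue contributes roughly the infected share of meals times the detection window, divided by the feeding interval. If a tenth of meals near sick herds contain parasites and flies feed every three days, up to a quarter of abdomens could be positive from residue, against about 3% of heads. That could reorder your areas.

1. Detach each head with a new blade, crush it frozen and column-purify the DNA.
2. Score T. vivax, T. congolense and T. brucei by ITS1 PCR. Heads reveal T. brucei much more often than dissection would suggest, and also serve for Sodalis.
3. Multiply head positivity by daily catch per trap, with uncertainty intervals.

Treat this as a relative index, since positivity does not prove transmissibility. The timings are preliminary, so compare some matching abdomens before committing on close rankings.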